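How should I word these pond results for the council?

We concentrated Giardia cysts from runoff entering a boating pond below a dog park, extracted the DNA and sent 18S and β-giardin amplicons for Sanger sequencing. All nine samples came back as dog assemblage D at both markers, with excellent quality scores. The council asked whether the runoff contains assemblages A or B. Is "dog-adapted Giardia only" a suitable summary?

Best answer: Write "D detected; A and B undetermined." Runoff pools cysts from many animals, and PCR may amplify just the assemblage its primers favour. Your two markers can both skip B while producing excellent reads.

Add glutamate dehydrogenase sequencing or A- and B-specific assays for all nine. The evidence comes from limited pet testing, so first confirm detection by spiking a little A or B DNA into D-positive runoff extract. Count a reproducible hit at any marker. Say "not detected" only where those validated assays worked, and leave failures undetermined.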